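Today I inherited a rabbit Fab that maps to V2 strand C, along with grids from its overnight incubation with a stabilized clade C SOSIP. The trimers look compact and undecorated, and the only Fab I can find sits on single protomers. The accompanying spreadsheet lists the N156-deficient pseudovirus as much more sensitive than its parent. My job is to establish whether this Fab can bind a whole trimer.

The usual call would be Fab-induced disassembly, but that overlooks an epitope hidden in closed trimers and exposed on loose protomers. The N156 result points me toward occluded-open Env, which is splayed but still trimeric.

I'll put N156Q into our construct and keep its stabilizing mutations, since a looser apex could reveal intact complexes. Certain N156 mutants barely bind PGT145 and more often look non-native, so I'll assay binding before loading that column and check by EM that the Fab-free protein is properly trimeric. With so little precedent, I'll image mutant and parent with Fab side by side.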